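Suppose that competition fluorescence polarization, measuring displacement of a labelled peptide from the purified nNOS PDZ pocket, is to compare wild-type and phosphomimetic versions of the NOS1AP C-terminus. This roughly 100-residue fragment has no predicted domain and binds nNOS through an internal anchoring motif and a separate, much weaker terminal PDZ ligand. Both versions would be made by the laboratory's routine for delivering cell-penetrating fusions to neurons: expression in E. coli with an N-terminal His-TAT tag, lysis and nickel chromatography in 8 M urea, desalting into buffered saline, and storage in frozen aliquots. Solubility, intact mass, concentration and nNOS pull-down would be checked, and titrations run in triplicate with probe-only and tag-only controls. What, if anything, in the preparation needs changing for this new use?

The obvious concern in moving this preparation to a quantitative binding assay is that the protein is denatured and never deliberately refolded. The lack of a predicted domain makes that seem harmless, so it is worth considering how a partly damaged fragment would behave. Suppose both motifs survived but some local conformation that aligns them did not. The anchor would still bring down nNOS, and the protein could be soluble and chemically perfect. Its weak terminal ligand, however, would spend much less time in the pocket. Since polarization reports pocket occupancy, the first sign of trouble would be a poor titration, easily mistaken for the fragment's true potency.

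So far this is only a possibility, and first principles give neither its likelihood nor its size. Limited experimental evidence on NOS1AP suggests an answer: exposure to denaturant can lastingly weaken pocket competition by an order of magnitude or more, with a much smaller change in overall binding. Exactly what structure is lost remains uncertain. Triplicates and a tag-only control would not reveal the problem, and more thorough desalting cannot be assumed to cure it.

I recommend making both versions by native lysis and nickel chromatography, avoiding urea and heat through to storage. Run one existing urea-purified wild-type aliquot alongside the native protein if one is available, since a shift to higher concentrations in its displacement curve would expose the damage directly.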